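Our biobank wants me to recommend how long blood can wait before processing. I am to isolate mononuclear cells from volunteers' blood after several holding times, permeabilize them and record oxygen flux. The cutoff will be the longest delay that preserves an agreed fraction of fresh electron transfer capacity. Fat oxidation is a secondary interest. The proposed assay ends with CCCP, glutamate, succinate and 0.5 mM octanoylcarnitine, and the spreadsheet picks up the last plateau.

The cutoff rests on a ratio of two capacities, so both need to be right. The weak point is the closing octanoylcarnitine, which can pull flux down in human mononuclear cells once they are uncoupled. I cannot assume that this cancels in the ratio, because its size and consistency are unknown. An underestimate in the held sample could make us reject usable blood, while one in the fresh sample could make us too lenient.

I will therefore delete that step at every holding time. The run becomes pyruvate (5 mM), malate (2 mM), ADP (1 mM), cytochrome c (10 µM), titrated CCCP, glutamate (10 mM) and succinate (10 mM).

Fat oxidation gets a coupled chamber alongside, with ADP (1 mM), malate (0.1 mM), octanoylcarnitine (0.5 mM) and cytochrome c (10 µM). Its value is the rise from the malate plateau to the cytochrome c plateau.

To set the cutoff, I will divide each held sample's post-succinate rate by the same donor's fresh rate and recommend the longest delay that meets the agreed fraction.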